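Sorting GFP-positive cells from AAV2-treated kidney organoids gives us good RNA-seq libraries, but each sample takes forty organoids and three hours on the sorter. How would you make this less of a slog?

I'd first try AAV6. AAV2 tends to label kidney organoids weakly, whereas AAV6 added to the medium can label them much more widely, so you may be spending those hours sorting past untransduced cells. I'd work in this order:

1. Compare AAV6 with AAV2 on a few organoids, using the same cassette at 10^5 vector genomes per cell. The gain in your organoids is uncertain, so measure the GFP-positive fraction of live cells at 72 hours. Check lineage and injury markers too, since a new capsid can change which cells you sequence.
2. Test how few cells you need, as bulk RNA-seq works well from 1,000 to 5,000. During your next sort, collect 500, 2,000 and 5,000 cells directly into lysis buffer, keeping the sorted volume within the kit's limits. Use SMART-Seq or NEBNext low-input chemistry, and compare genes detected and your key transcripts with the usual library.
3. Clean up the suspension. Debris and clumps consume sorter time, so include DNase during dissociation, filter at 40 µm and use a viability dye. With a 100 µm nozzle, start around 5 million cells per mL and adjust to keep aborts low.
4. If the positive fraction stays below about 10% after settling the capsid, try smaller organoids, a smaller overnight transduction volume or a higher dose. A self-complementary vector can help if the cassette is under about 2.2 kb.
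5. Enrich before sorting. If your positives are mainly one cell type, magnetic selection, such as EpCAM for tubular epithelium, removes many irrelevant events. Check the discarded fraction for GFP first.
6. Batch the downstream work. Freeze lysates at minus 80 °C and prepare libraries together, balancing conditions across sort days.

If you need many cells or have dozens of samples ahead, add a surface tag such as truncated NGFR and replace sorting with beads, accepting somewhat lower purity. A GFP-tagged ribosomal protein allows pull-down without dissociation, but measures ribosome-associated RNA and needs fresh validation.

Since your libraries are already good, switch capsid or library method between studies rather than midway through a comparison. Keep some GFP-negative cells from each sort too, as they cost no extra organoids and provide a useful reference.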